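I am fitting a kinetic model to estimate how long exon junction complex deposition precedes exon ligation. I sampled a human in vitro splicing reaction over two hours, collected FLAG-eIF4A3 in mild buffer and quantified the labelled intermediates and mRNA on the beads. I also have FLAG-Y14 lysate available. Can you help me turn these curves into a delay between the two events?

Remeasure the deposition curve before fitting it. Your signal includes eIF4A3 merely recruited to spliceosomes, which could exaggerate the delay. Repeat the time course with 1% Empigen BB during binding and all washes, without crosslinking. Loosely associated eIF4A3 comes off, but the clamped eIF4A3–MAGOH–Y14 complex persists. Even indirectly bound Y14 retains RNA, so run that bait in parallel, present throughout splicing. Fit the background-subtracted resistant signal as deposition and total spliced mRNA as ligation. Recovery is not established as lossless, so estimate Empigen losses by comparing spliced mRNA yields in both buffers.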